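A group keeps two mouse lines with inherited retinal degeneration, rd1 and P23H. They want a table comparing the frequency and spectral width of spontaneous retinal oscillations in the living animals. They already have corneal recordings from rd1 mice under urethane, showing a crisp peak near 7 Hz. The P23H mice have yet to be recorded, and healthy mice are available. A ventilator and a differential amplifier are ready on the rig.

**1. Can the existing recordings fill the rd1 row?**

No. Urethane slows the rd1 oscillation to about 7-8 Hz and narrows it to roughly 1 Hz. Ketamine/xylazine gives a 10-15 Hz peak about 5 Hz wide, which agrees in frequency with isolated retina and persists under paralysis and ventilation. The crisp peak would make rd1 look misleadingly close to P23H, whose rhythm lies near 5 Hz. Using urethane for both would not solve this, because the lines need not shift equally. Record both under ketamine/xylazine.

**2. How should the animals be recorded?**

Give ketamine (87.5 mg/kg) and xylazine (10 mg/kg) intraperitoneally. This lasts about an hour, so add 10% ketamine doses before then. Omit benzodiazepines, which can suppress the rhythm, and avoid isoflurane and barbiturates, which also enhance GABA-A signalling.

If paralysis is required, first establish the top-up schedule in unparalysed mice. Secure surgical anaesthesia and ventilation before giving pancuronium (0.4 mg/kg intraperitoneally), monitor heart rate continuously and supplement at any sign of arousal.

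The rd1 mice can breathe spontaneously. For P23H, breathing artefacts at 1-3 Hz lie close to the peak, so gradually slow ventilation to 60 breaths per minute on pure oxygen while monitoring gas exchange. Fix the head, tape back the whiskers and record from the cornea in darkness at 0.1-500 Hz, sampling at 2 kHz.

**3. How are the table entries obtained and checked?**

Filter five-second epochs at 1-45 Hz, reject artefacts and average the spectra for each eye. Fit log power as an aperiodic background plus Gaussian peaks. The centre is the Gaussian mean, and the full width at half maximum is 2.355 standard deviations. Report medians and spread for each line.

Confirm that healthy mice lack the peak and that it follows neither breathing nor heartbeat. The anaesthetic evidence is sparse, comes from rd1 and includes no awake animals, so label the table with the regimen and, if possible, check frequencies against isolated retina.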